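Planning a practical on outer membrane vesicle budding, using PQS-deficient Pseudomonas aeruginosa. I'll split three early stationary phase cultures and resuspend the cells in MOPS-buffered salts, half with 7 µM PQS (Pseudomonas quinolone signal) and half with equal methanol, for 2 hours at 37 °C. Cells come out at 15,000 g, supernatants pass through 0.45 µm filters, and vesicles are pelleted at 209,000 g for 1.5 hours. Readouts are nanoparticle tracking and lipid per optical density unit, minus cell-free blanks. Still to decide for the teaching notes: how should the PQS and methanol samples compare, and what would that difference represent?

I'm relying on a method built for vesicles shed by intact Gram-negative cells. It assumes that small, pelletable, lipid-rich particles arose by budding, since neither readout can distinguish them from resealed debris. So do my cells stay intact?

PQS can promote oxidative stress and autolysis in Pseudomonas, and a few percent of extra lysis could matter because each cell holds so much membrane. However, autolysis is mainly associated with overproduction or aged cultures. Wild-type cultures commonly tolerate tens of micromolar PQS, and my mutant retains essentially the same envelope. Two hours at 7 µM in buffered salts is therefore unlikely to make debris dominant. An inner membrane marker such as succinate dehydrogenase in the pellets would let students check this.

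I also wonder about PQS precipitating, but this dose is near its aqueous solubility, cells will take much of it into their membranes, and PQS-containing blanks should reveal any particles.

I'd write that the PQS samples should give more particles and more lipid per optical density unit, roughly severalfold at most, above a nonzero methanol baseline. The difference represents mainly additional budding from intact cells, consistent with PQS inserting into the outer leaflet of the outer membrane, expanding it and inducing curvature.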